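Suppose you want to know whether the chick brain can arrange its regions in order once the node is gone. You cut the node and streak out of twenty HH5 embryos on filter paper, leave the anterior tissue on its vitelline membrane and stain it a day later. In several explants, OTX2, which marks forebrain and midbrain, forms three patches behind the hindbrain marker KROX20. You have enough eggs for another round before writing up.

Most people would first score more explants and conclude that the node sets polarity. However, the surgery itself can reverse the markers. With an open midline slot and loose confinement, the neural plate halves fold separately, collide and protrude backwards into the gap, carrying OTX2 behind KROX20.

Repeat the operation, clear away yolk and saline, and **push the cut edges together** with an eyelash knife. Then **burn a barrier of small spots in the membrane, close around the whole explant**, using a soldering iron at about 250°C. A distant or partial barrier lets the extraembryonic tissue spread. Check that the edges still touch, record the orientation and incubate for about 24 hours. Expect a healed midline with OTX2 in front.

Include tightly confined intact embryos and stage-matched explants retaining the node. Co-stain for CHORDIN and analyse positives separately, since they may contain node tissue. Normal order in negatives shows only that coarse patterning can proceed without the node after excision.

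Support for this rescue comes from example movies and stains, so pilot the burn distance and film any reversals.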